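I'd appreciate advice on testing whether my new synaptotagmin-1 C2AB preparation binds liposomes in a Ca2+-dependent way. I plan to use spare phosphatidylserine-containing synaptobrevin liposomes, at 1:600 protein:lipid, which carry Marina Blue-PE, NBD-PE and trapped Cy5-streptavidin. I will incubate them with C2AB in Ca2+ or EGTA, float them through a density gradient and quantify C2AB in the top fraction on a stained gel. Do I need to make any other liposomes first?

Your answer comes from a protein band on a gel, and no mixing signal enters it. That is why these liposomes will do.

Probe placement becomes a concern when synaptobrevin and syntaxin-1–SNAP-25 liposomes are combined in a bulk fusion assay stimulated by C2AB and Ca2+ or by Syb49-93. There, transferring the probes to the opposite populations lowers both lipid and content mixing, so both orientations have to be measured. You have one population and are asking only whether a protein travels with it.

Incubate equal amounts of liposomes and C2AB with either Ca2+ or EGTA, and keep the corresponding condition throughout each gradient. Include C2AB without liposomes to check that it doesn't reach the top by itself. After spinning, collect equal top fractions and run them beside an input sample. Normalize the C2AB band to the recovered synaptobrevin to allow for differences in liposome recovery.

Use the batch you have. If more C2AB floats with Ca2+ than with EGTA and the liposome-free control is clear, conclude that binding is Ca2+-dependent.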